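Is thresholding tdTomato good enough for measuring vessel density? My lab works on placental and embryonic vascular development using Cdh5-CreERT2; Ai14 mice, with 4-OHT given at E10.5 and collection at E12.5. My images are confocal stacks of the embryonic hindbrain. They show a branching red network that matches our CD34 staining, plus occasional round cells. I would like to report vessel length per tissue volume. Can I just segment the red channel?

Yes, you can. This driver and pulse cause trouble in the placental labyrinth, where sinusoidal trophoblast giant cells and MCT1-positive syncytiotrophoblast layer I become labeled, although MCT4-positive layer II does not. Red signal there outlines maternal blood spaces as well as fetal vessels.

Your stacks come from hindbrain, which contains no trophoblast, so the usual reading holds. Threshold tdTomato, exclude isolated cells because blood progeny can also be labeled, skeletonize the network, and divide its length by the tissue volume imaged. You have no need for MCT1 or MCT4 staining.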